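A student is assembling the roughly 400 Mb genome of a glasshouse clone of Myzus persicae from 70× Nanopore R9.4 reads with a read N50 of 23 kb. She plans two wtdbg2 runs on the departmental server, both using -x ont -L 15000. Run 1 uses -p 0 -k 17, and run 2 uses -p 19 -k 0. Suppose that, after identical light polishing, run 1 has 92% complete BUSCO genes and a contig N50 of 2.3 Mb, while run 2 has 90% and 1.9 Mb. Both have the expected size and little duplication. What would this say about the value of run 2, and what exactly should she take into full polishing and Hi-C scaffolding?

It helps to start with what the settings change. Run 1 finds overlaps using ordinary 17-base words. Run 2 uses 19-base words after collapsing each stretch of identical bases to one. Collapsing hides the homopolymer length errors common in R9.4 reads, but also discards some distinguishing sequence. The runs therefore find different overlaps and are likely to break in different places.

Could the comparison be unfair? Light polishing leaves small errors that hide genes from BUSCO, so a two-point gap may shift, although both runs were treated alike. The 15 kb cutoff discards data, but a read N50 of 23 kb means that comfortably more than 35× remains. Expected size and low duplication argue against separated haplotypes inflating either result.

Run 1 is thus modestly better overall, but totals cannot tell us that it contains everything in run 2. The 90% may include genes missing from the 92%, and an assembly with shorter contigs can still span many of the other's breaks. Two results this close, reached through different overlaps, are good material for merging, which costs little computing time. Hi-C can order contigs, but cannot supply the sequence between them. The danger in merging is a false join at a repeat, which her long reads can expose.

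Finally, aphids carry Buchnera, so some contigs will probably be bacterial even when the total size looks right.

Run 2 is probably a useful complement, though these scores cannot prove it. She should merge the assemblies with quickmerge, using run 1 as the backbone and run 2 to bridge its breaks, and take that merged assembly into full polishing and Hi-C. She should keep only new joins supported by spanning reads, and set bacterial contigs aside before scaffolding. I am fairly confident of better contiguity, and less sure of gaining genes.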